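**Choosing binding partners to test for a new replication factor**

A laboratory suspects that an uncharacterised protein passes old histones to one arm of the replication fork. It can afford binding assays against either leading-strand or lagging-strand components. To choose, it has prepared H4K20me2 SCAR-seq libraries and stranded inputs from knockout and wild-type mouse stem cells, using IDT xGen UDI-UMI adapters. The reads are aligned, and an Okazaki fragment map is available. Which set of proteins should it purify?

Begin by fixing the sign of the partition score, because the whole choice depends on it. Let F and R denote signal from fragments whose read 1 aligns forward and reverse. Ordinary adapter geometry implies that read 1 matches the nascent strand, giving (F − R)/(F + R). Libraries with xGen UDI-UMI adapters are reported to deliver its complement, so the appropriate score is **(R − F)/(R + F)**. The conventional formula would draw an equally convincing curve that points to the wrong arm.

The analysis then proceeds as follows.

1. Inspect the software for an existing strand swap, so that the correction happens exactly once.
2. Compute counts per million for each strand in 1 kb windows, averaging over 30 neighbours on each side.
3. Subtract the matched stranded input and raise negative values to zero.
4. Exclude windows where neither strand reaches 0.3 counts per million.
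5. Score the remaining windows and average around initiation zones from the Okazaki map. Negative values to the left with positive values to the right signify leading bias.
6. Take a known mutant through the same adapters and software. H4K20me2 is strongly leading in MCM2-2A cells and moderately lagging in cells without POLE4. If the control appears mirrored, the sign is wrong.

The control has the final say, since the inversion is documented by a methods note citing the manufacturer, with no direct comparison of adapters. A symmetric wild type is no substitute, as it looks the same under either sign.

Finally, choose the proteins. If old histones favour the leading strand in the knockout, delivery to the lagging strand is probably impaired, and lagging-strand components are the first candidates. A lagging bias points to leading-strand components. Partition shows only relative occupancy, so a claim that histones are actually lost requires spike-in-normalised ChOR-seq.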